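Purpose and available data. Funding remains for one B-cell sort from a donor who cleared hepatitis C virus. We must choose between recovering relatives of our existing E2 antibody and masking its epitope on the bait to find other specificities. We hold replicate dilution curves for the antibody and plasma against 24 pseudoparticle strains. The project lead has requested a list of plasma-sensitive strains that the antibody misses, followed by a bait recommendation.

Defining a miss. The recommendation depends chiefly on this definition. Strains lacking an IC50 may still be partly neutralized, and listing them as missed could lead us to mask the very epitope behind the plasma's breadth.

Scoring. Inhibition at concentration c will be modeled as T/[1 + (m/c)^h], estimating plateau T, midpoint m and slope h. Near-complete curves warrant IC50. Several plateaus around or under 50% will trigger panel-wide use of absolute IC20, calculated as m × [20/(T − 20)]^(1/h). A hit then requires T above 20 and repeatable, dose-related inhibition reaching 20% within the tested range.

Controls. This threshold is provisional, with thin support drawn from HIV. On the same panel, an irrelevant antibody must never reach it, and weak antibodies must not become broad. We will raise it above control noise if necessary, blind to plasma titers.

Decision. We will pursue relatives if hits overlap plasma-sensitive strains, IC20 shows a strong negative Spearman correlation with ID50 (misses tied last), and antibody-resistant epitope mutants lose plasma sensitivity. More potent relatives would be likely, though not assured. Substantial remaining misses will favor the masked bait.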